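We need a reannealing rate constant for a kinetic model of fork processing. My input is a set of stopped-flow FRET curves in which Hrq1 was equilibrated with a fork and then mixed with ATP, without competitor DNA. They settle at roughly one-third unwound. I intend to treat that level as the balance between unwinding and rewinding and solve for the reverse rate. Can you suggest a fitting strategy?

Find out whether that level survives a change of mixing order before fitting it. Hrq1 can unwind about twice as much fork when it meets ATP first, so your model could misassign the shortfall to reannealing. Give the enzyme five minutes with ATP and magnesium, then mix with fork. Collect DNA-first curves with the same incubation time, temperature and final concentrations, and compare total amplitudes and rates. If they differ, the original plateau cannot define your reverse constant. Reannealing may still contribute, so measure it directly from the separated strands.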